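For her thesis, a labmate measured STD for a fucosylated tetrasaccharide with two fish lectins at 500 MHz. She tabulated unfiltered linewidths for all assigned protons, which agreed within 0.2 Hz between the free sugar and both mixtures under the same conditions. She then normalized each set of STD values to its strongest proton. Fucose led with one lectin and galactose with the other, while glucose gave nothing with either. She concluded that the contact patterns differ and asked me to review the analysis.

Keep both percentage maps and the conclusion. Such maps mislead when exchange with a protein broadens particular ligand protons so badly that their STD vanishes, leaving a surviving signal to take the top score. Her linewidths are essentially unchanged by either lectin, so no residue has been hidden in that way. Calculating (I_off − I_on)/I_off and setting the strongest proton to 100% is appropriate, and the two patterns can be compared directly. The glucose stays sharp and shows no STD, so she can report it as "no contact detected".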